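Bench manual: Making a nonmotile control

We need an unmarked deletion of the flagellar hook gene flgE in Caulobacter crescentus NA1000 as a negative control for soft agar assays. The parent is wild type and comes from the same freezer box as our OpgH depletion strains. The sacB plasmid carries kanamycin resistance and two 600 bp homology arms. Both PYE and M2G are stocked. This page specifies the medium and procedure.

Use PYE. Construction medium becomes a concern with OpgH depletion strains and their derivatives, which can be unrecoverable in PYE despite growing well in it once made. Those are built in M2G with inducer, and the suspected cause is poor envelope protection at low osmolarity. Here the parent has normal opgH, and the target is a dispensable motility gene, so the standard procedure applies. Work at 30°C.

1. Electroporate the plasmid into NA1000 and recover in PYE for two to three hours. This gives cells time to express resistance.
2. Plate on PYE with 25 µg/mL kanamycin for two to three days. The plasmid cannot replicate in this host, so selection yields integrants.
3. Restreak a few colonies on the same medium to remove untransformed cells.
4. Grow two separate integrants overnight in PYE without antibiotic. This allows a second crossover to excise the plasmid.
5. Spread dilutions on PYE with 3% sucrose, which selects against cells retaining functional sacB.
6. Patch colonies onto PYE with and without kanamycin. Keep the sensitive ones, because resistant survivors still carry the plasmid, often with sacB inactivated.
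7. Run PCR on about 24 candidates with primers outside the homology arms, including the parent as a control. Excision can restore the original allele or leave the deletion, and equal arms should give roughly half of each.
8. Streak a positive clone to purity and sequence across the junction to verify the intended deletion.
9. Stab it into 0.3% PYE agar beside the parent. The mutant should grow at the inoculation point while the parent spreads, confirming that it is a suitable control.
10. Freeze two independent isolates, so that any unexpected phenotype can be checked in a second clone.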